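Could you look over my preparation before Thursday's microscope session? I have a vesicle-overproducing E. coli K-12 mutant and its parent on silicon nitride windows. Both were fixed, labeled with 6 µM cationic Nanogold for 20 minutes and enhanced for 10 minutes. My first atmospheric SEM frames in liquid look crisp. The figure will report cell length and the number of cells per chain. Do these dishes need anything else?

A hasty verdict would send you into an unnecessary overnight stain because your mutant sheds vesicles. Enhanced gold does leave released vesicles poorly visible, and counting them calls for counterstaining with osmium, thiocarbohydrazide, osmium again, uranyl acetate and lead. Your figure, however, reports lengths and chains. Those depend on cell outlines, which gold shows well.

Keep your preparation. Cover the cells with about 10 mg/mL glucose, image randomly chosen fields at 30 kV, and measure both strains by the same rules across independent cultures.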